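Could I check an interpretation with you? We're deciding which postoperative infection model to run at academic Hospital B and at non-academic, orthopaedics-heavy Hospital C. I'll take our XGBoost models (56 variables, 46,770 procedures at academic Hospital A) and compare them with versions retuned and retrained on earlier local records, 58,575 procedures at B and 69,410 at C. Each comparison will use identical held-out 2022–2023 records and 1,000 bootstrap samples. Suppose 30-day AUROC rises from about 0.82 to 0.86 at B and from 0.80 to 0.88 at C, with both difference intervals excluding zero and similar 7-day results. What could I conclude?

You could conclude that local retuning and retraining improves discrimination at both hospitals, and that the local models are the ones to take forward at B and C.

The comparison is fair because both models score the same patients at each site, so differences in case mix between test sets can't create the gap. The test records also come after the local training records, which resembles how you would use the model. With the difference calculated within each bootstrap sample, intervals excluding zero make sampling noise an unlikely explanation. The 7-day results add some reassurance, although they share infections with the 30-day outcome.

I do wonder whether the local models win simply because they have more training data. But B has only about 1.25 times as many procedures as A, and C about 1.5 times. Starting from nearly 47,000, I'd expect that to buy a small gain, well short of 0.04 or 0.08. And even if it contributed, you would make the same choice, since those records are available to you and the resulting model ranks patients better.

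The gains are substantial, too. Take a random pair of procedures, one followed by infection and one not. The chance of ranking them the wrong way round falls from about 18% to 14% at B, and from 20% to 12% at C. The larger gain at C makes sense for an orthopaedics-heavy hospital that looks less like A, though this comparison doesn't separate patient differences from differences in care or recording.

So I'd choose each hospital's own model. As you set it up, check its predicted risks against observed infection rates, and pick an alert threshold that gives that team useful sensitivity with a manageable number of alerts.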